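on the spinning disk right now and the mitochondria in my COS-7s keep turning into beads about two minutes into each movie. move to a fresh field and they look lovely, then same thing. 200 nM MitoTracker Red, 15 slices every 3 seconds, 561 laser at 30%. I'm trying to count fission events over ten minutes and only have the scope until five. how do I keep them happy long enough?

This is almost certainly phototoxicity, since fresh fields look fine. You're taking 3,000 exposures per movie, and illuminated MitoTracker Red generates reactive oxygen right inside the mitochondria.

Drop to three to five slices about 0.5 µm apart in the thin cell periphery, with a stack every 5 seconds. Start the laser at 5 to 10% with 50 to 100 ms exposures, which should cut the dose more than tenfold. Recover signal with 2×2 binning if tubules stay resolved, and accept a grainy picture. Check that the laser switches off between exposures, and find cells in transmitted light.

Run one ten-minute movie, then compare that cell with an unimaged neighbour. If both are tubular, start collecting. If it still beads, use a single plane every 3 seconds, which works well in flat COS-7 edges.

Meanwhile, if you have a spare dish, stain it with 25 to 50 nM for 15 to 20 minutes, wash, and image in warm medium at 37°C with CO2 or HEPES. For another day, mitochondrially targeted GFP or PKmito Red is gentler.

Leave the beaded movies out of your counts, and compare fission rates in the first and last few minutes of the new ones, because light can drive fission before beading is obvious.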